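Dividing one signal by another corrects for sample amount only if both track that amount in proportion. On a quartz microbalance, tethered particles shift the vibration frequency in step with their number, but their energy loss grows more slowly because they interact through the liquid. The ratio therefore changes with coverage, and identical particles can seem mechanically different.

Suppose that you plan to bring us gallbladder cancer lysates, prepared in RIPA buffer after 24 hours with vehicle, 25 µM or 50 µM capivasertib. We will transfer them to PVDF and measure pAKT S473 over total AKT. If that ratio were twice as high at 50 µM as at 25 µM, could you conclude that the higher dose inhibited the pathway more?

Total AKT has the frequency shift's job of accounting for how much sample is present. Here too the ratio can change for an unintended reason, although this time the drug alters the reference itself. Half as much AKT with unchanged pAKT would give your doubling, and you might claim stronger inhibition with no further change downstream.

Both doses can lower total AKT in these cells within 24 hours. We therefore ask users to report each band separately against actin or a total protein stain. Pass a treatment when loading is even and pS6 is reduced, confirmed with pPRAS40 or pGSK3β, and compare doses on those readouts. Treat AKT loss as permissible, never obligatory. Although pAKT usually rises with capivasertib, set its expected direction and your limits from about three independent pilots at each dose.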